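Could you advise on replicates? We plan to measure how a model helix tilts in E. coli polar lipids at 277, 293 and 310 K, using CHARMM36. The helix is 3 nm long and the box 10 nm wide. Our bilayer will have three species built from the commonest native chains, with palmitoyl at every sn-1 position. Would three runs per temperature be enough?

Contact between periodic images is the usual worry, but your box leaves plenty of room. Before counting runs, consider that a short list is replacing a complex mixture. Such substitutes can skew the proportions, and probably pack too well because the awkward minor shapes are gone. Every replicate inherits that bias.

Your sn-1 rule gives 50% saturated chains, against about 37% in the extract. At 277 K the bilayer may thicken or partly gel, pushing the helix upright, and three concordant runs would make an exaggerated temperature effect convincing.

Dominant native chains can give too much order even with saturation corrected, so address both problems. Use non-native 18:1 Δ9 for Δ11, since its more central kink loosens packing, and allow a lipid with no saturated chain. Start with 72% POPE, 23% PG bearing two cy17:0 chains, and 5% cardiolipin bearing one cy17:0, two 16:0 and one oleoyl.

Not every lab finds this effect, so first compare peptide-free area, thickness and tail order with a full-composition bilayer at all three temperatures, with microsecond replicates at 277 K. Then begin with three helix runs, adding more if their tilts disagree.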